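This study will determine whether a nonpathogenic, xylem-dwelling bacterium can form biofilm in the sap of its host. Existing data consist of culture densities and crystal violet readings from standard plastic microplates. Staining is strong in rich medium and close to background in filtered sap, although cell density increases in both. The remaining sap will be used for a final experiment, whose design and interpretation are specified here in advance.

The primary comparison will be coverage in sap on coated versus bare glass. Uncoated wells alone cannot establish an inability to form biofilm, because they omit the cellulose-rich surface available in the plant.

Glass will receive carboxymethyl cellulose–dopamine at 0, 5, 10 or 20 mg/mL in water, supplemented with 20 µL of 1 M NaOH per mL, overnight at 37°C, followed by three rinses. Each level will be tested in sap and rich medium, with its own cell-free blank to reveal dye bound by the coating.

Cultures will start at OD600 0.1. After 24 hours at 28°C, we will record growth, apply 1% crystal violet for 25 minutes, and wash three times. Coverage, defined as stained area over total area, will be averaged across at least ten fields per condition for each independent culture. We will select the coating giving the clearest separation from blanks.

Higher blank-corrected coverage with similar growth will indicate that the bare surface limited attachment. Because the coating has little validation, an absence of improvement will remain inconclusive. Neither outcome will establish cellulose-specific binding or behavior under flow.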